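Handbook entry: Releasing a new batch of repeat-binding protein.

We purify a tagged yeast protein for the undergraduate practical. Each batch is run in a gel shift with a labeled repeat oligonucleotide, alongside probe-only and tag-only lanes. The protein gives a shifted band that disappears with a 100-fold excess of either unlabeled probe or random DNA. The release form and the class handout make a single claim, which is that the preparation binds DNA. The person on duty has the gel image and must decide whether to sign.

The usual approach is to read the answer straight from the gel, and its flaw appears when that reading extends to sequence preference. A large excess of weakly bound DNA can erase the shift of a selective protein, and the labeled strand may not be its best target. Calling the protein nonspecific would therefore require affinities for both strands, the duplex and scrambled controls. Our form claims only DNA binding, which the gel shows directly, so the ordinary reading is sufficient.

1. Inspect the probe-only lane. The DNA should run as free probe, with nothing at the shifted position, because a band already present without protein cannot be credited to the batch.

2. Inspect the lane containing protein and probe. Look for a slower band within the gel and a corresponding loss of free probe. Material that only sticks in the well may be aggregated and is poor evidence of a useful preparation.

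3. Confirm that the tag alone gives no shift. The claim concerns the yeast protein, so its fusion partner should not account for the band.

4. Confirm that unlabeled probe removes the band. This shows that ordinary DNA competes for the protein and argues against binding that depends on the label.

5. Record that random DNA also removes the band. This is consistent with DNA binding and is no reason to reject the batch.

6. Sign the form if these checks pass, and attach the image with the batch number and concentrations so that the class can reproduce the conditions. If a check fails, repeat the gel with fresh reagents before deciding.

Write the conclusion as "This preparation binds DNA in a gel shift." No affinity measurements are needed, because no ranking of sequences would change that statement or the decision to release the batch.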